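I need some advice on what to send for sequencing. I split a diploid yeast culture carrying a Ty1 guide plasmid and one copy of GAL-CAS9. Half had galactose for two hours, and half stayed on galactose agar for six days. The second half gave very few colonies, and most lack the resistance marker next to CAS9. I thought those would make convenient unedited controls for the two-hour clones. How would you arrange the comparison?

Cutting a repeat family greatly increases loss of heterozygosity and aneuploidy, and both can take away a single CAS9 gene. Your marker-free colonies probably arose that way, so they cannot serve as unedited controls. The spontaneous loss rate says little about their origin.

Use the parent without the guide as your reference, and treat the six-day colonies as a second experimental group. Isolate plasmid-free derivatives from both groups to stop leaky cutting, test them for CAS9, and sequence a pilot set whatever the test shows.

For each clone, count rearrangements and tracts of lost heterozygosity, listing aneuploidy apart. A terminal loss paired with a terminal gain is one candidate event, to be checked on a chromosome gel. Give the selected event that removed CAS9 its own tally.

I would anticipate roughly three alterations per clone in both groups, with the extra days mainly killing cells. Evidence for that is slim and the timing of the loss is inferred, so see whether your pilot agrees. Derive any rate from the two-hour group alone.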